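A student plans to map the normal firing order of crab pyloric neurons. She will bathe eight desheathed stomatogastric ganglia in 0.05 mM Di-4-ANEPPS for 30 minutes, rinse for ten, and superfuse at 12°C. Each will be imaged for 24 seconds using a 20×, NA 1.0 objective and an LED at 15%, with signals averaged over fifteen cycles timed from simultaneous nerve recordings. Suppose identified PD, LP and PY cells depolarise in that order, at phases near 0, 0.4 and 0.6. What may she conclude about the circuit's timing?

Let's ask whether looking at the circuit could have created this pattern. Illuminated Di-4-ANEPPS can alter excitability, and a high-aperture objective concentrates light, so even 24 seconds could change cycle frequency or spike counts. But to overturn the order, we would need LP and PY to shift by about a fifth of a cycle relative to each other. Their sequence is enforced by inhibition and rebound, and pyloric phases hold fairly steady as frequency changes. The observed values are also those we expect of a normal rhythm, so a large distortion is unlikely. We can check directly by comparing her nerve recordings before and during illumination.

Could averaging blur the order? With a period of roughly one second, we have about 200 milliseconds between LP and PY, against likely jitter of a few tens. Averaging will smear individual spikes but preserve those slow waves.

So she may conclude that the circuit fires in the normal triphasic order at 12°C, with PD first, LP about 40% through the cycle and PY about 60% through. We'd report these as approximate depolarisation phases, taking exact burst onsets from the nerves and the undisturbed cycle frequency from recordings made before staining.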